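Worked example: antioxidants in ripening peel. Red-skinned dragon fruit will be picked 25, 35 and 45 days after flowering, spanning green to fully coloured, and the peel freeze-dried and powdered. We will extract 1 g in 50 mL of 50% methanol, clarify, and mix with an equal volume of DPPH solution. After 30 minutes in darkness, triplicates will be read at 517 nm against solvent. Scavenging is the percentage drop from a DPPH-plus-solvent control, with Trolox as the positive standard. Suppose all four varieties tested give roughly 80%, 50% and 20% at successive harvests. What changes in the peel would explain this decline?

The build-up of red pigment could explain much or all of the decline, even if the peel loses no antioxidants. These readings therefore cannot establish that antioxidant activity falls with ripening.

The assay treats all absorbance at 517 nm as unreacted DPPH. However, ripening peel accumulates betacyanins, which extract well into 50% methanol and have a broad absorption band peaking near 538 nm. Because we read against solvent, their colour is counted as DPPH that has not been scavenged.

Is there enough pigment to matter? The final mixture contains extract from 10 mg of dry peel per mL. At a rough estimate of 0.5 to 1 mg of betacyanin per gram of ripe peel, that would add about 0.4 to 0.9 absorbance units in a 1 cm cell. If the control reads 1.0, an extract that truly scavenges 80% leaves 0.2. Adding 0.6 from pigment gives 0.8, which we would report as only 20% scavenging.

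This error grows with ripeness, exactly following the observed trend. All four varieties redden, so their agreement offers no protection, and colourless Trolox cannot reveal it.

We should read each extract mixed with solvent in place of DPPH and subtract that value before calculating scavenging, ideally across several dilutions. Only a decline that survives this correction would justify looking for a loss of phenolics or other antioxidants.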